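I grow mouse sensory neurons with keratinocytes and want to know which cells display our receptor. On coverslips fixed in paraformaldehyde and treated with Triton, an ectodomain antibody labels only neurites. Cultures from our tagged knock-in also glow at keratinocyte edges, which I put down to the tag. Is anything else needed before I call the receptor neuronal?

Yes, try labeling the cells alive. Fixation can hide a protein selectively: fly Basigin stains in fixed neurons and neuromuscular junctions, yet its epidermal signal requires antibody first. Your neurites therefore cannot vouch for keratinocytes.

Give unfixed coverslips primary in detergent-free saline for 15 minutes, rinse, fix and add secondary. That lesson comes from a single rat antibody, which reportedly also requires Tween-20 in place of Triton, so test both orders with each detergent, alongside no-primary controls. Verify any new signal by knockdown, and remember that live labeling can cluster receptors.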